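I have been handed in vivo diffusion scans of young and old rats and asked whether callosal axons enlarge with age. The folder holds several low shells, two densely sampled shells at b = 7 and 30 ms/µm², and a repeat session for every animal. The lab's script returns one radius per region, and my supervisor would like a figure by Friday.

Aging could alter glia too, and rescanning would not expose that bias. I need radii from both the spherical mean (SM) and spherical variance (SV, the normalized second-order harmonic norm). I'll estimate parallel diffusivity D∥ from the low shells, pool coherent voxels to SNR 100, and run the cylinder fit on √b·SM and b^(3/2)·SV/(2bD∥ − 3). They should match if axons alone contribute. Should plausible diffusivities fail to reconcile them, I'll label both effective radii. SV loses somas but keeps glial processes, so both could be inflated, probably SM more.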